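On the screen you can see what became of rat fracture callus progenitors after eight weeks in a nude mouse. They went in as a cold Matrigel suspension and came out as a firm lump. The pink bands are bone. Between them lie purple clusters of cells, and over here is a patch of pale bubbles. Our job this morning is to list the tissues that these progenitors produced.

Many of you have already written "fat." But what did you actually see? You saw places with no stain. Dissolved lipid leaves such places, and the gel we injected may leave them too. Every one of those bubbles could be something other than a fat cell.

So plan ahead and freeze part of the lump, because Oil Red O is useless once paraffin processing has removed the lipid. Stain for perilipin as well, and treat a piece of real adipose tissue exactly alike. A perilipin ring, with lipid to back it up, earns the name adipocyte. If only your control stains, you probably have leftover matrix, though that is an inference from little evidence. Until then, write "clear vacuolar spaces of undetermined identity."

Now, are the purple clusters marrow? Neutrophils and macrophages gather around implants too. I want megakaryocytes, blood precursors and sinusoids, ideally with progenitors persisting as inflammation fades over successive harvests.

Only then do we ask whose cells these are. With species-specific markers, expect rat bone and mouse blood.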